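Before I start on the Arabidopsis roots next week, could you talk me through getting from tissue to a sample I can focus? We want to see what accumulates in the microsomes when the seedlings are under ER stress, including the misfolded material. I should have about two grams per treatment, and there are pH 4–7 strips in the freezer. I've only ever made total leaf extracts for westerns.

Keeping everything cold, grind each 2 g in 6 mL of 50 mM HEPES pH 7.5, 0.3 M sucrose, 5 mM EDTA, 2 mM DTT, 1% PVPP and protease inhibitors. Filter through Miracloth and spin at 8,000 g for 10 minutes, then spin the supernatant at 100,000 g for an hour. Save the first pellet, since misfolded aggregates can sediment there.

Wash the microsomes without detergent, since Triton X-100 strips out ER proteins and may make membrane-anchored aggregates larger and harder to dissolve. Phenol-extract, and precipitate overnight at −20°C with five volumes of 0.1 M ammonium acetate in methanol. Rinse with 80% acetone and dry briefly.

Dissolve at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS, 1% ASB-14, 50 mM DTT and 0.5% ampholytes, then clarify. Your strips are suitable: load about 150 µg per 18 cm for fluorescent staining.

Practise on spare roots first, checking the saved pellet and undissolved residue by reducing SDS-PAGE and BiP blotting. If much stays undissolved, try dissolving fresh microsomes directly in the complete urea buffer.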